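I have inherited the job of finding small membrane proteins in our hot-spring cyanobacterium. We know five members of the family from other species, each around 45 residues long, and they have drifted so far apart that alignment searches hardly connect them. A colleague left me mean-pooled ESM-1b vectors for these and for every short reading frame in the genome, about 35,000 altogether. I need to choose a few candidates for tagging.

My reflex would be cosine, but against so many frames it could miss a distant relative with all five queries, making an empty shortlist nearly meaningless. I will keep the vectors unnormalized, sum the absolute coordinate differences from each query, and take the smallest totals. That is Manhattan distance. The case for it comes from microcins, and other groups have had mixed outcomes, so first I will check that my known proteins retrieve each other in the top five against a whole genome, ignoring self-hits. That test gets the final say on the metric.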